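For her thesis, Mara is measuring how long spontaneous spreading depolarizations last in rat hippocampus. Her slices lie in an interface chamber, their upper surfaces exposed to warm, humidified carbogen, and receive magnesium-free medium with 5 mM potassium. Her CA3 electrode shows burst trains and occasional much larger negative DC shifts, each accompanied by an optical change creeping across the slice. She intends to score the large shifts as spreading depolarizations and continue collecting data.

**When are rats a poor choice for this work?**

They are a poor choice when the slices are submerged. This medium then yields mainly seizure-like events and hardly any spontaneous spreading depolarization, even in young tissue.

**Does that concern apply to Mara?**

It does not. She uses a true interface chamber, where rat slices do generate spreading depolarization, and her large shifts with slow optical waves fit that reading.

**How should she proceed?**

She should continue as planned, measuring each shift's duration by a fixed rule, such as width at half amplitude, and scoring the burst trains separately.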